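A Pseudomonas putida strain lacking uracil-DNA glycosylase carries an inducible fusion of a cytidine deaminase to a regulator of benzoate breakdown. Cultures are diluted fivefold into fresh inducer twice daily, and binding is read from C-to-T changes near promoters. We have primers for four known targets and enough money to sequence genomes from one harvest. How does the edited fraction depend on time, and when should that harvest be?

Measure those four promoters at 12, 24, 36 and 48 hours, saving pellets, and sequence genomes where editing peaks.

To see why, start with irreversible editing at rate k, which gives f = 1 − exp(−kt) if all cells grow equally. Now let edited cells double only g(1 − s) times while others double g times. Growth alone multiplies the odds f/(1 − f) by 2^(−sg). As costly mutations accumulate, this loss can exceed new editing. That probably explains why signal can fall across promoters after roughly a day, despite continued induction and small dilutions.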